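Add cycloheximide to yeast carrying a stable prion, and the soluble form of the prion protein dwindles. Synthesis has stopped, but aggregates keep collecting it. A mutant that releases extra protein from those aggregates may merely hold the level steady. Demand an increase, and you will miss its effect.

Now take mammalian cells given a drug that boosts autophagy, their internal recycling. The process generates the marker LC3 and also digests it. Where recycling is already vigorous, the drug can make LC3 fall. In both experiments, you see the net result of two opposing flows.

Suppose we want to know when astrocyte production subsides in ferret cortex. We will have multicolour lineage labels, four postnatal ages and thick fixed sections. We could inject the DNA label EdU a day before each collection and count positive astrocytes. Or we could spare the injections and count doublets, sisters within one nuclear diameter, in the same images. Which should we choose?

Ask which option depends on two flows. Whenever things collect in a pool, a weakening inflow can be masked by a weakening outflow. Doublets are our soluble protein or LC3, supplied by division and lost when sisters move apart. If movement declines with age, we will place the end of production too late. EdU marks DNA synthesis within a known window, wherever the daughters go.

Choose EdU. In mouse cortex, the doublet share stays near 20% of labelled astrocytes across postnatal days 4, 7 and 21, while proliferation drops almost to nothing. The sisters separate less, and many evidently remain neighbours, though nobody should confuse that inference with live tracking. Doublets there do not reliably signal recent division. For ferrets we can only suspect the same, so add a 48-hour EdU delay and include an age after proliferation ends. Shorter sister distances at older ages, for the same delay, and leftover doublets would support the suspicion.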